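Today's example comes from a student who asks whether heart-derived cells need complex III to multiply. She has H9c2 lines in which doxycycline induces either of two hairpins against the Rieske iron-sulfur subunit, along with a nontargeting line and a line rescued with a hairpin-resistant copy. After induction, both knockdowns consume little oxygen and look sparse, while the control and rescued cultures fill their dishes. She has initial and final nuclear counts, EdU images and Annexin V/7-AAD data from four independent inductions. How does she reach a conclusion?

Start by asking what was used to disable the complex. Had she added 50 µM antimycin A, we would pause here. That drug is a mixture obtained by fermentation, and a particular lot can stop H9c2 cells that other lots allow to grow, even with the same oxidative stress signal. We would want about three lots, from two or more suppliers, compared side by side.

But she depleted a subunit genetically. No antimycin went into these growing cultures, so there is no antimycin lot to question, and she can proceed with the ordinary knockdown analysis.

First, she confirms that the Rieske protein falls with both hairpins and returns in the rescue, and that oxygen consumption per cell follows it. All lines should have received the same doxycycline and medium.

Second, she works out population doublings as the base-two logarithm of the final count divided by the initial count. A fourfold increase, for instance, is two doublings. She checks that the controls still had room to grow.

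Third, within each induction, she subtracts the nontargeting line's doublings from those of each other line. She reports the mean differences with confidence intervals, treating the four inductions as her replicates.

Fourth, she asks why there are fewer cells. Reduced EdU labeling with little Annexin V or 7-AAD staining points to slower proliferation. More staining means that death contributes.

Finally, and this carries the most weight, she checks that the counts bear out what she saw in the dishes. Two different hairpins are unlikely to share an accidental target, and recovery on restoring the subunit ties the defect to that protein.

If those comparisons hold, she can write that these cells need the Rieske subunit, and by reasonable inference complex III, for normal growth in her medium. Ordering several bottles of a drug she never applied would test nothing about her knockdown.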